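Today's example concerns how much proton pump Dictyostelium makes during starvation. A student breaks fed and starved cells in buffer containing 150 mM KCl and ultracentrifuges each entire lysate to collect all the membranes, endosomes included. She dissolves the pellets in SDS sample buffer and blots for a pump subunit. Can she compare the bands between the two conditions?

Yes, she can. Salt becomes a concern when isolated Dictyostelium vesicles must remain acidic. Above about 25 mM monovalent ions they may aggregate and alkalinize, which calls for low-salt HEPES/Tris with 210 mM sucrose. Findings on that are mixed, so check your own preparation when acidity matters.

But notice that she collects every membrane and dissolves it in SDS. Clumps reach the pellet anyway, and a blot needs no proton gradient. She should keep her buffer, stay within the linear detection range, and compare bands normalized to total protein.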